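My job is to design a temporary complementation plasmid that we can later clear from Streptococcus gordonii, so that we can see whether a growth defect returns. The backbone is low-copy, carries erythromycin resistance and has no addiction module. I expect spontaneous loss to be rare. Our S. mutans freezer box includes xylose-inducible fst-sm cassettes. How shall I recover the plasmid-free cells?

The obvious fear is that losing the plasmid will kill the cell, but without an addiction module that shouldn't happen.

Adding a cassette is attractive, though I'd be trusting a kill switch outside the setting it was adjusted for. Such switches must be bearable when idle and decisive when induced, and a new host can upset that compromise completely.

If mine failed, plasmid carriers would grow on xylose. I'd take them for cured cells, see no returning defect, and wrongly decide that the complementing gene had been irrelevant.

Which tube I take matters. On the S. gordonii chromosome, the XylR(A7T) version cuts colony counts about a thousandfold and the XylR(A7S) version hardly changes them, although both work equally in S. mutans. Repressor stringency is only a suspected explanation, and I can't assume that either figure applies on a plasmid.

I'll sequence the cassettes and build both into the backbone, with A7T as the favourite. In our own strain, I'll plate several clones with and without 1% xylose, keeping erythromycin in both plates so that I count only carriers. I want normal uninduced growth and at least a thousandfold drop, and will seek another variant if neither manages it. Then I'll cure on xylose without antibiotic and confirm plasmid loss.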